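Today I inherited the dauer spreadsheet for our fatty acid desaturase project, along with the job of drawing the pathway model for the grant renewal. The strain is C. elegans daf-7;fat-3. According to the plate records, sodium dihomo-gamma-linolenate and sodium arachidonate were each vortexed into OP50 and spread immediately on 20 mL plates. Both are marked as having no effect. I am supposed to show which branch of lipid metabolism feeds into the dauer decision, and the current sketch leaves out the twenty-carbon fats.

I can't erase that branch on these data. In buffer, those salts become the same species as the free acids, and free arachidonic acid added at seeding can miss a rescue that its methyl ester gives. That the salts fail likewise is only my inference, so I should test it. They have a good record when cast into agar with detergent, but our plates weren't made that way.

What I need is a repeat with both methyl esters. I'll make 100 mM ethanol stocks and put 10 µL into each plate's bacteria just before spreading, which gives 50 µM across 20 mL of agar. The salts and a vehicle control will run beside them, all with equal ethanol and 13 µM cholesterol. I'll start with 80–100 eggs and count after 72 hours at 20°C. Dihomo-gamma-linolenate may need its own titration.

If an ester rescues, the branch goes back in, with room for an active downstream product. If neither does, I'll mark it unresolved until I've measured uptake in washed worms.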